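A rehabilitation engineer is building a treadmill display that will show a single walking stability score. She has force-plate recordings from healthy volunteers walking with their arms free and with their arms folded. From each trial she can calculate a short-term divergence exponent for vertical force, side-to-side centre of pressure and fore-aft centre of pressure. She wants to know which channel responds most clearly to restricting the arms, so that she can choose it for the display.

Ordinarily she would fit all three channels over one stride, but the resulting ranking could reflect how well that interval suits each channel.

To see why, start with two nearly identical states from different gait cycles. If their separation grows roughly as d(t) = d(0)exp(λt), mean log separation y(t) rises with slope λ. Walking is bounded, so growth ends at some time T, after a total rise R = max(y) − y(0). Fitting beyond T dilutes the slope with plateau. Stopping far short samples only a fragment of a fluctuating climb.

T is roughly 0.5–0.75 stride for vertical force, 1.5–2 strides for side-to-side pressure and longer for fore-aft pressure. It cannot be derived from period, since the fore-aft signal repeats every step yet saturates last.

The endpoints should therefore come from y itself. Trim a tenth of the height from each end by finding the first crossings of y(0) + 0.1R and y(0) + 0.9R, then regress y on strides between them.

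This assumes that the rapid rise supplies most of R, so inspect each fit. Better reliability is unproven, and she should choose a channel only if its lead survives modest changes in thresholds and curve length.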